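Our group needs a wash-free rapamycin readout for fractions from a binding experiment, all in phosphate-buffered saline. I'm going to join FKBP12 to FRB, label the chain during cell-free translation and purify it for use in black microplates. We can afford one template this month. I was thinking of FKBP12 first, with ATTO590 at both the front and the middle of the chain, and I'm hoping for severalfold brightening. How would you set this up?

Spend your one template on FRB followed by FKBP12, with a single labelling site near the N-terminus, and use ATTO520.

The most important change is to drop the middle dye. Two labels can help an antibody sensor, but a second dye in the linker of this pair lowers the fold change with rapamycin. It may introduce quenching that binding can't undo, or it may just stay bright and dilute the change. You should omit it in either case.

Next comes the order. A single N-terminal dye responds more with FRB first than with FKBP12 first. That holds for ATTO590, tetramethylrhodamine and ATTO520, and ATTO520 gives the best response of the three. You don't need to buy the reverse construct for this pair.

Here is the procedure.

1. Design the chain to begin with a short tag containing the dye site. Follow it with eight flexible residues, FRB, about fifteen unlabelled linker residues, and FKBP12.
2. Translate it in your cell-free system, incorporating ATTO520 into the tag, and purify the product.
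3. Set up wells with a final sensor concentration of 0.5 nM in phosphate-buffered saline containing Tween 20 and 1% bovine serum albumin.
4. Give test wells 1 µM rapamycin and control wells the equivalent solvent, and read them at 25 °C.
5. Calculate the response by dividing the test fluorescence by the control fluorescence.
6. Run a rapamycin dilution series in the same buffer, and read your fractions against it, diluting any that fall on the plateau.

You will also need to lower your expectations. This layout gives about 1.5-fold brightening, because most of the quenching remains even when the drug is bound. A rise of that size is no sign of a failed preparation, and a linker dye would only reduce it. Plan the assay around a rise of roughly half, and place the order for the single-site, FRB-first template.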